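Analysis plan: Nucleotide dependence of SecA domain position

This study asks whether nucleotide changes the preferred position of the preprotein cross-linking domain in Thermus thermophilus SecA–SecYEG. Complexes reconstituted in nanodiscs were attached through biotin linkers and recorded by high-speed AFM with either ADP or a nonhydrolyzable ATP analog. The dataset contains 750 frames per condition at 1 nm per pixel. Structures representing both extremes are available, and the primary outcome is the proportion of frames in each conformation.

Each scan line captures the complex at a different moment and in a slightly different pose. The uneven contours that result can steer static template matching to false states despite a known tip and bounded tilt. Our assignments will therefore rest on simulations that reproduce this movement.

Thousands of molecular dynamics snapshots covering the transition will be clustered and rendered with randomized tips and poses. Every clean image will be paired with a noisy version whose lines are independently perturbed from the initial pose. Gaussian widths will begin at 0.9 nm (lateral), 2.5° (tilt) and 5° (in-plane), capped at 1.2 nm, 5° and 10°, and grow until they cover the observed unevenness.

A vision transformer will learn classification and denoising from at least a million min–max-scaled pairs, minimizing cross-entropy + 100 × mean squared error. Once background-zeroed, centered crops are classified, only the assigned state's central structure will be fitted to each denoised image for orientation.

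Because experimental validation is limited, we will merge states confused on held-out trajectories and check proportions against independent measurements.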